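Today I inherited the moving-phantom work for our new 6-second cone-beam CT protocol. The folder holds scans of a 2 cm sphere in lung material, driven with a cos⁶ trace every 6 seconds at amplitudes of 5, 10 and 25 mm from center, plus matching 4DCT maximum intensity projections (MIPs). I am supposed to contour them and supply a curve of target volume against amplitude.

A smooth curve through these points would mislead, because I expect a cliff between the last two. The sphere dwells at exhale, and over a long path its other positions appear in too few projections to be contoured.

My reference is the swept volume, πd³/6 + πd²A/2, for diameter d and amplitude A. That gives about 7, 10 and 20 cc, and the MIPs should come close. The fast scan should keep pace through 10 mm. From 15 mm onward, it should sit near 1.2 times the static 4.2 cc, so my largest motion may yield my smallest contour, roughly 5 cc.

I'll segment at −600 HU, trim artifacts in a constant lung window, and book extra scans in 1 mm steps from 11 to 15 mm to find the edge. I'll also pair fast and 60-second scans at 15 mm to confirm that the missing path comes back.

My report will show two separate regimes and flag the collapsed volumes as incomplete. Other sphere sizes would need their own sweep, as their thresholds aren't established.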